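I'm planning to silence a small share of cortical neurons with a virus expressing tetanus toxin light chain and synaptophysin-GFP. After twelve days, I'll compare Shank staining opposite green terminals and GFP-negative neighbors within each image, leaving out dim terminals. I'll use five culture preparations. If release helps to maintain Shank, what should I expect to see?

Uneven staining between coverslips is what people usually ask about, but your within-image comparison cancels it.

Notice, though, that you treat anything below detection as having no effect. Wherever a little of something is enough to act, that rule misclassifies the weak cases. Vaccine developers can lose good candidates by insisting on detectable particles, since an apparently unassembled antigen fusion may immunize strongly, possibly through weak assembly in tissue.

Your equivalent is a terminal with invisible GFP and enough toxin to destroy its VAMP2. Such terminals make the controls resemble the silenced group, so expect less Shank loss than really occurs, and possibly none that you can detect. How much less depends on your cultures.

Dropping dim terminals won't help, because the troublesome ones look completely dark. Instead, infect sister cultures on the same day with a matched reporter-only virus, aiming for equally sparse labeling. Compare GFP-positive synapses across the two conditions, on cells with no GFP in the soma or dendrites. Stain the sisters together, and analyze coverslip values with your five preparations as blocks.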